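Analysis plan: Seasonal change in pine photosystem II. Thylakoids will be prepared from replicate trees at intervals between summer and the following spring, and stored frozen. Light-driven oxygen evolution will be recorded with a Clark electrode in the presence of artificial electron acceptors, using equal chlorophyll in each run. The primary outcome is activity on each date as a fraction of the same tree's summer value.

The conventional choice would be to record in air-saturated buffer and subtract the dark slope. We will not use that for the primary outcome. Pine thylakoids show light-dependent oxygen uptake that survives both artificial acceptors and dark correction. It increases with cold acclimation and would therefore inflate the seasonal decline.

A run will qualify only if nitrogen bubbling brought the chamber to zero oxygen before sample addition and again immediately afterwards, in darkness. The chamber must then be sealed without bubbles and promptly illuminated for 60 seconds.

Rates will come from an early linear window, limiting the influence of re-accumulated oxygen. They will be calculated as drift-corrected slope (nmol/mL/min) × volume (mL) × 60 ÷ chlorophyll (µg), in µmol O₂ per mg chlorophyll per hour. Rates and 60-second yields will be reported as net quantities and divided by their summer counterparts.

Because the evidence for purging is limited to a little Scots pine material, each preparation will also be assayed in air. Lower or reversed traces there will be taken to indicate oxygen-dependent interference.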